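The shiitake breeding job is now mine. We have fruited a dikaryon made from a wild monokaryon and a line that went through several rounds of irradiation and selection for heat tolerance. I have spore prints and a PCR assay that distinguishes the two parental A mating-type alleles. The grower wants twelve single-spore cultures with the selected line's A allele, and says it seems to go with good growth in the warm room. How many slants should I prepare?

I cannot answer until I know how common that allele is among cultures that actually grow. Meiosis should distribute the two alleles equally, but irradiation may have left translocations or harmful mutations near the A locus. If so, some basidiospores will never establish, and even a random collection could be lopsided.

The warm-room observation is about the best performers. The allele might be enriched there from a very low starting frequency, so I cannot count on it being plentiful.

I will plate thinly at the normal temperature, wait for late germlings, and take everything from each plate until I have about 70 established monokaryons. Typing those gives me the overall fraction, p, and its confidence interval.

Then I need the smallest n satisfying np − 1.645√(np(1−p)) ≥ 11.5 for about 95% assurance of twelve. If only a fifth carry the allele, that means 89 cultures. I will prepare slants using the lower confidence limit, divided by my establishment rate, and keep spare spores. Afterwards I will check the final fraction against my estimate.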